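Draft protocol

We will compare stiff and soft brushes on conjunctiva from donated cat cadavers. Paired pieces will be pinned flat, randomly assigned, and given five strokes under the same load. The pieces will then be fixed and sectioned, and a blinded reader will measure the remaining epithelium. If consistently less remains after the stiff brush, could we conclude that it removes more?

Comments

Ranking samplers by abrasion can mislead, because delivery also depends on fit, retention and release. In healthy cats, a soft flocked swab gives about five times more conjunctival DNA than a cervical brush, probably for some of those reasons.

Those possible explanations involve an awkward space to reach or a transfer between scraping and measurement. This design has neither. The tissue lies flat, and the measurement is made on the tissue itself, so the fate of the detached cells is irrelevant. The conclusion about removal would stand.

1. Brush the paired pieces as drafted.
2. Measure the remaining epithelium blind, and compare within each cat.
3. If less remains after the stiff brush, report that it removes more under this load.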